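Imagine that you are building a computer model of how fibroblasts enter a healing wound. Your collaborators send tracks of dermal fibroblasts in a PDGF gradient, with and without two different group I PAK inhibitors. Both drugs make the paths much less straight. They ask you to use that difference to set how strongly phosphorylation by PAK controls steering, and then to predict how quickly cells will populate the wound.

Before you fit anything, ask whether the defect survives when PI3K is inhibited too. Your parameter, and every prediction built on it, depends on the answer.

Here is why. A drugged kinase is still a protein with binding partners. In fibroblasts, inhibited PAK seems to collect on active Rac and act as a scaffold, pushing PI3K signalling high enough to obscure the outside cue. A second inhibitor can do the same, and so can a kinase-dead mutant. Fit the raw difference and you may credit phosphorylation with an effect that came from a gain of function.

Now, the scaffold is a working model, and different labs see different things. In some cancer lines these drugs actually lower phospho-AKT. So at the bench, begin with your own cells, at the dose and timing used for the movies. Compare drug and vehicle for phospho-AKT over total AKT, spreading, and cortactin rings in at least a hundred cells per replicate. Carry on even if phospho-AKT falls, because a blot can miss local PIP3 patches.

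Next, set up vehicle, PAK inhibitor, ten micromolar LY294002, and both drugs. Wait an hour, then film each with and without the gradient. Over equal durations, divide net displacement by path length. Subtract the no-gradient value, and you have each treatment's gradient response.

Does that response survive LY294002 alone? If it does not, this test cannot help you. Does the combination quiet the excess signalling while PAK stays inhibited? If not, adjust the doses.

Finally, compare what the PAK inhibitor costs with and without LY294002. If the cost vanishes, your model must allow persistence without PAK catalysis when PI3K is inhibited. If it shrinks, give PI3K part of the explanation. Whatever remains is a candidate for a direct catalytic term, held provisionally because LY294002 is imperfectly selective. And measure speed and alignment separately before predicting wound entry, since restored persistence guarantees neither.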